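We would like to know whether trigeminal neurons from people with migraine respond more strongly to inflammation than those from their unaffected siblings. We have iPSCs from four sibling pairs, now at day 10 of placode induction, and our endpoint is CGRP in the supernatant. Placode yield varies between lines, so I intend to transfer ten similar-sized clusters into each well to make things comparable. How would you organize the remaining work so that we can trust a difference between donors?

Change the transfer before you plan the comparison. Selecting clusters leaves behind the surrounding flat cells, which appear to keep the neurons on a CGRP-producing path. Patients and siblings alike would probably give you non-peptidergic neurons, and a real difference could vanish into readings near background. Rat astrocytes are no substitute, as they restore resting secretion but not the inflammatory response.

Standardize by cell number instead. At about day 15, detach everything in each dish with Accutase, checking progress by microscope, and gently break it up into single cells. Plate each line on Matrigel at 200,000 total cells/cm². Use medium with N2, B27 without vitamin A, BDNF at 20 ng/mL, ascorbic acid at 0.2 mM and forskolin at 2 µM. For 96-well plates, the arithmetic gives 64,000 cells per 0.32 cm² well, but pilot nearby densities for crowding and evoked release. Avoid sorting and antimitotics unless you have shown them to be harmless, and take all lines to the same age, at least day 55.

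Next, qualify each line. Double-label for CGRP and a neuronal marker, expecting the great majority of neurons to carry both. Continued RUNX1 and RET with no CGRP means that the fate has shifted. Roughly half the neurons should respond to 10 µM capsaicin.

For your endpoint, divide ELISA-measured CGRP after 24 hours of inflammatory soup by that line's vehicle value. Healthy lines should give a ratio of about three to five. Hold forskolin constant, since it is itself a stimulus. Run four hours of 80 mM KCl as a positive control, and check that 10 µM sumatriptan, present from an hour beforehand through stimulation, reduces the evoked response.

Only then compare ratios within sibling pairs, across independent differentiations. Experience with this preparation is limited and confined to healthy lines. Record each culture's proportion of neurons as well, since differences in the mixture could resemble a donor effect.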